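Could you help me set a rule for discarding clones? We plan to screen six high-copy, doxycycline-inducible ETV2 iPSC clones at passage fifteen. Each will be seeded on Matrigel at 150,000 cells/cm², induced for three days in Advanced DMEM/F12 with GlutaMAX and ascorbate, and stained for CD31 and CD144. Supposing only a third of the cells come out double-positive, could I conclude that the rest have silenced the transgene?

Your rule would use a change of cell identity as a report on whether a gene is switched on. But cells can express a fate regulator and still fail to convert if their culture conditions are unfavourable, so the same low score can come from the cells or from the dish.

Your markers measure conversion, and your conditions are the recipe known as LaSR. It works for endothelial differentiation through mesoderm, yet under direct ETV2 induction it can hold a perfectly good clone to roughly 30%. You could therefore diagnose silencing wrongly and throw away usable lines.

The base medium alone can produce the result you describe. A clone that does badly in LaSR may reach about 80% in mTeSR and over 90% in plain DMEM/F12. Nobody knows why. Adding insulin lowers purity, but mTeSR contains it too. Experience also differs between laboratories, so test this on your own clones.

Split each between your recipe and plain DMEM/F12 containing nothing but 1 µg/mL doxycycline. Keep your density, which should give near confluence at induction, and don't penalise a clone for losing cells in the plain medium, since numbers can be recovered afterward. Stain on day 3. If purity rises above 90%, keep the clone and induce it that way. If it stays low in both, try densities from 100,000 to 300,000 cells/cm², and only then investigate silencing by staining for ETV2.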